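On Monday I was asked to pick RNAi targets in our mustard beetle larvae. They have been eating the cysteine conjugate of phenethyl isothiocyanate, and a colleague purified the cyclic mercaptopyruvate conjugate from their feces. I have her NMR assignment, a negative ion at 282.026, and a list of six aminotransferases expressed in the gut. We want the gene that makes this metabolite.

That list assumes the larvae excreted what ended up in her tube. Yet this hydroxy compound can arise during purification from a 4-amino analogue. If that analogue carries cysteine's nitrogen, oxidation to an imine followed by ring closure fits better than transamination.

So my first job is LC-MS of fresh fecal extract with no cleanup, with larvae on a precursor-free diet as controls. I want the trace at 281.042, eluting earlier on reversed phase. I'll then purify an aliquot and watch whether that peak shrinks as 282.026 grows.

Where does its nitrogen come from? Feeding the [¹³C₃,¹⁵N]cysteine conjugate should add four daltons if it is cysteine's, against three for the hydroxy compound. Both would land at nominal 285, so I need them separated chromatographically.

Retained ¹⁵N would put L-amino acid oxidases on my shortlist. Before ordering primers, I'll follow both products in gut extracts with and without oxygen or a keto acid. Keto acid dependence, with no amino form even in fresh samples or brief incubations, would support her list. I'm extrapolating from sulforaphane in a single species, with no enzyme known, and both routes might operate.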